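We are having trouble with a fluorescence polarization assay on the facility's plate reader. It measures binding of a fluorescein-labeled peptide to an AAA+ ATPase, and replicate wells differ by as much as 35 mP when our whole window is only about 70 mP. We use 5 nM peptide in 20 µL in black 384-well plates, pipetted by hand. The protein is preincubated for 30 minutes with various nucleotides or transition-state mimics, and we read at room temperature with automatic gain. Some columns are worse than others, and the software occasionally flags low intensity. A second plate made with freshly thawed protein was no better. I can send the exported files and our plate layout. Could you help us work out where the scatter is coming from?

Too little light is the likeliest cause, given the intensity flags, with pipetting probably explaining the bad columns. I'd work through these in order:

1. Weak signal makes polarization noisy. Optimize read height, fix the gain with the brightest well at about 70% of maximum, and use 100 flashes or more. Aim for at least ten times the buffer signal, raising peptide to 10 to 20 nM if affinity allows, at pH 7.5 to 8.

2. Small volumes give uneven menisci and bubbles. Use master mixes and 30 to 40 µL in standard wells, seal during incubation, and spin briefly before reading.

3. Peptide may be sticking to the plastic. Use nonbinding plates and 0.01% Tween-20.

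4. Metal fluoride mimics can precipitate or aggregate protein. If scatter follows those conditions, lower the metal concentration and spin before plating. Aluminum fluoride may also quench fluorescein, so if those wells are the dim ones, check intensity and pH with peptide and the complete mixture, without protein.

The quickest test is a protein-free plate with 5, 20 and 50 nM peptide, at 20 and 40 µL, with and without Tween, using eight replicates plus blanks. Aim for a standard deviation below 5 mP. If your original condition passes, add back protein and each nucleotide separately.

Do send the layout and exports, including raw parallel and perpendicular intensities. Dim outliers would suggest peptide loss or short volumes, while unusually bright ones would suggest particles. If even 50 nM scatters, ask the facility to check the optics with a fluorescein standard.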